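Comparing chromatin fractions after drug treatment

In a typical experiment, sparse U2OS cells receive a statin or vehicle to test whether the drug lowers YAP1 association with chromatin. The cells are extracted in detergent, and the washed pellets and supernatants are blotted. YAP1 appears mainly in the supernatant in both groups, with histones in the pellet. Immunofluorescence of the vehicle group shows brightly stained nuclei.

Soluble YAP1 from visibly nuclear controls suggests washout, which pelleted histones cannot exclude. Standard fractionation, confirmed by imaging, remains appropriate for localization, but this mismatch calls for crosslinking before lysis.

Incubate rinsed cells in fresh 1 mM DSP for half an hour and quench with Tris. Lysis in 6 M guanidine then strips away most proteins, including actin, while YAP1 remains with chromatin. Rinse the pellet well and heat with DTT before blotting. Washout troubles some laboratories and inexplicably spares others, so always include a DSP-free comparison.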